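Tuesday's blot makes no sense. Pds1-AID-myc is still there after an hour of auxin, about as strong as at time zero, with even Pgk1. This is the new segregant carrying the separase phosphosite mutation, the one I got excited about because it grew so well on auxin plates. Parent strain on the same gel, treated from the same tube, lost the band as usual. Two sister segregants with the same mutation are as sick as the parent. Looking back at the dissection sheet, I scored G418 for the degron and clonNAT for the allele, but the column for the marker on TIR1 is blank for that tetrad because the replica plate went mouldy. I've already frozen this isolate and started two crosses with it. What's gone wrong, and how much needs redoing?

That segregant almost certainly didn't inherit TIR1. Without it, Pds1 stays put and the cells grow happily on auxin. The parent shows that the auxin worked, and the two sick sisters suggest that the phosphosite mutation doesn't rescue, so I'm afraid the exciting result is probably an artefact. Fortunately, little needs redoing.

1. Patch the isolate, both sisters and the parent on the TIR1 marker plate, and run a colony PCR for TIR1 for an answer today. Score the rest of that tetrad and anything else from the mouldy plate too.
2. Flag the frozen stock now. If it lacks TIR1, relabel it as a control and set aside its auxin results as evidence of rescue.
3. Confirm the mutation and Pds1 depletion in the two sisters, freeze them and repeat the spot assay beside the parent.
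4. Check the partners in your crosses. If a partner carries TIR1, you can keep that cross and score the spores for it. Otherwise, restart with a verified sister of the right mating type, which costs only a few days.

If TIR1 is present after all, sequence it and the degron tag, then backcross to see whether resistance separates from the separase allele. Even then, growth with Pds1 still present wouldn't show that the mutation bypasses the need for it.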